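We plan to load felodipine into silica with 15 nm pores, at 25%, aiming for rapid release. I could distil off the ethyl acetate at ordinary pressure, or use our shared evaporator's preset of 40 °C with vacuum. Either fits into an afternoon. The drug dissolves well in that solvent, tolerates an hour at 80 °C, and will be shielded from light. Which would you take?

The two routes differ in how warm the liquid is while a crystallizable compound is passing into a porous host. Warm solvent usually holds more, so it can shrink further before becoming saturated. That probably gives adsorption time to happen ahead of crystal growth.

Fenofibrate in silica releases markedly faster after atmospheric boiling than after the 40 °C routine, which leaves some crystals, and temperature can outweigh the choice of solvent. The evidence is narrow and the explanation inferred, so for felodipine this is only a suspicion. If it holds, the preset would make a workable formulation look mediocre.

Since your drug tolerates the heat, I would start with ordinary pressure. Keep the system vented, evaporate at 77 °C until the liquid is gone, and only afterwards dry for 30 minutes below 10 mbar. Make one otherwise identical batch on the preset. Check both for residual solvent and by calorimetry and diffraction, then follow non-sink dissolution for two hours. Compare the curves with f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. If the value is below 50 and the hot batch is ahead, adopt boiling before you adjust solvent or loading.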